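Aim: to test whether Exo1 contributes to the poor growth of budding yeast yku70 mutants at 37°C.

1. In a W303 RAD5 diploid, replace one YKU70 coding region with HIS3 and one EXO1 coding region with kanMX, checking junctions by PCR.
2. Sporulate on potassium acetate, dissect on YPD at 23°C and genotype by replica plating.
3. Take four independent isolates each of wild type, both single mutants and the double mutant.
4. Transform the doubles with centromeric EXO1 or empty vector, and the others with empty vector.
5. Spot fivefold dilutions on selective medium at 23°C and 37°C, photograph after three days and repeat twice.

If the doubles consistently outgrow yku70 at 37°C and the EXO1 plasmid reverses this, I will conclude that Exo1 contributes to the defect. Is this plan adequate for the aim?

The logic rests on telomere protection. Without Ku, chromosome ends are more exposed to resection, and at 37°C the resulting single-stranded DNA can trigger checkpoint arrest. If Exo1 contributes, removing it should improve growth and restoring it should bring the defect back.

Could we select suppressors before the test begins? Starting from a heterozygous diploid and germinating at 23°C keeps that pressure low, and four independent isolates would expose an occasional oddity. The RAD5 background also removes the repair defect carried by older W303 strains.

Telomere history deserves a look, because spores inherit their telomeres from the diploid and Ku mutants need time to shorten them. However, growth into a spore colony, followed by transformation and preculture, gives us roughly fifty generations or more. All genotypes follow the same route, so we are not comparing a fresh double mutant with an old single mutant. The yku70 spots will also show directly whether temperature sensitivity has developed.

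What about the plasmid? Excess Exo1 could be harmful in itself, but a centromeric vector keeps the dose low, and the 23°C plates would reveal general toxicity. Selection maintains the plasmid, while empty vector in the other strains makes the medium comparable. The exo1 single mutant tells us whether the deletion simply improves growth regardless of Ku, and reversal by EXO1 argues against an effect on a neighbouring gene or an unrelated mutation. Fivefold dilutions should resolve a useful degree of rescue. We need not measure resection, since the claim concerns a contribution to poor growth and does not specify a mechanism.

None of these risks is large enough to justify a change, so I would go ahead as planned. If the doubles consistently outgrow yku70 at 37°C and the plasmid reverses that advantage, I would be confident in concluding that Exo1 contributes to the defect. Even a partial rescue would support that wording, because it leaves room for other factors to contribute too.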